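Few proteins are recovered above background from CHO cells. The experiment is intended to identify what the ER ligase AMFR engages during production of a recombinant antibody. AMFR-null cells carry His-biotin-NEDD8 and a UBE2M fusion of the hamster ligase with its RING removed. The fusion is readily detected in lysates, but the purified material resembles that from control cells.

The usual first response is to harvest more cells or drive expression harder. Neither is likely to help if the fusion scarcely transfers NEDD8, which can happen when the membrane region and overall architecture are retained.

To diagnose this, examine activity. Blot for total NEDD8 conjugates and test a known substrate such as FAF2 for modification, using cells with unfused AMFR as the reference. If neither signal increases, suspect the construct.

To correct it, attach UBE2M to the hamster CUE domain alone and, separately, to the stretch from CUE through G2BR. Repeat both tests with the original fusion alongside. Losing the ER anchor is acceptable, because cytosolic fragments can still tag membrane-anchored proteins. Resume nickel and streptavidin purification only with versions that pass both tests. If all fail, check the tagged NEDD8 and the UBE2M coding sequence.

Whether length or anchoring causes the weak activity is unresolved, and the ranking needs confirming in hamster cells. Short fusions may overlook intramembrane contacts or collect unrelated ubiquitinated proteins, so verify candidates with full-length AMFR.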